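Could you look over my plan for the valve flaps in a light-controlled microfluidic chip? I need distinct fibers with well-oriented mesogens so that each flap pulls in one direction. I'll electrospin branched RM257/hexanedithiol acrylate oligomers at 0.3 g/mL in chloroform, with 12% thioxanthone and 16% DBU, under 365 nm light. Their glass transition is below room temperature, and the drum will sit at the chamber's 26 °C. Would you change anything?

Yes, add an infrared lamp and warm the drum surface to around 50 °C during spinning. Although a cool drum sounds safer for soft oligomers, yours form better-defined fibers with better mesogen alignment on a warmed one.

Collect a lamp-off mat from the same solution at otherwise identical settings, and wash both in dichloromethane. Use electron microscopy for shape and polarized microscopy for alignment, since tidy fibers can still be unaligned. Turn the heat down if the warmed mat comes out worse. If it does not, keep that setting and cut your flaps from it.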